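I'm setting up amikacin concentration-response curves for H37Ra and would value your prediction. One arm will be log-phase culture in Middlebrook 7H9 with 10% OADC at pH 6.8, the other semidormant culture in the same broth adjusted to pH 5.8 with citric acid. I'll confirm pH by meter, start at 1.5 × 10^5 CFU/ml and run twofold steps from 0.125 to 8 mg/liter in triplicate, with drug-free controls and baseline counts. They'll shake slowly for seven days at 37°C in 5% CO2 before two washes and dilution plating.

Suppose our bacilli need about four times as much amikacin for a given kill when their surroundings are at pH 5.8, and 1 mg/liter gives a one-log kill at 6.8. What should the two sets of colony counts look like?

You should get two falling curves, with the pH 5.8 curve shifted about two dilution steps to the right. Taking kill from baseline, you'd reach roughly 1.5 × 10^4 CFU/ml at 1 mg/liter in the pH 6.8 arm and at 4 mg/liter in the acid arm. Likewise, 2 mg/liter in acid should kill about as well as 0.5 at pH 6.8, and 8 about as well as 2. Your range captures both one-log points, though it may miss the acid arm's maximum kill.

That direction makes sense, because aminoglycoside uptake depends on membrane potential, which falls as the surroundings acidify. Could the killing in acid owe something to the broth or citric acid itself? The broth and OADC are common to both arms, so that leaves the added citrate. It can bind magnesium and calcium, which would tend to help amikacin and narrow the gap. But 7H9 already contains citrate, and the few millimolar you'd add should be a modest influence beside a full pH unit. Any harm from the acidified medium alone would show in its drug-free control. I don't see a reason to change the prediction or the medium.

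At the lowest concentrations, counts should approach their own controls. The pH 6.8 control should grow substantially over the week and the semidormant one much less, so the curves may cross at that end. Through the killing range, expect more survivors at pH 5.8.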